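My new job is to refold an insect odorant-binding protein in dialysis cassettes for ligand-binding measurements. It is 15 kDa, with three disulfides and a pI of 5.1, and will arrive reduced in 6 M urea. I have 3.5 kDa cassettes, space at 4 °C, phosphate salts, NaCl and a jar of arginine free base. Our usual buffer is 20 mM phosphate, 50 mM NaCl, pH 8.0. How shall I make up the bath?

I want the additive to stop clumping, but it will also push the buffer well away from its usual setting, and my reflex would be to push it back. When one addition makes two changes, though, I can't assume that the advertised one does all the good. Tidying up the other could be what makes the procedure fail.

With 50 mM free base I should land around pH 10–10.5, far from this protein's pI. Extra negative charge and faster disulfide shuffling would probably favour folding. I know of only one chitinase that needs the buffer left that way, so mine may be content at 8. If it isn't, neutralising would fill the cassette with aggregate, and I might abandon a usable construct.

I'll let the protein show whether the alkalinity is part of the benefit. The usual buffer gets its pH set first, then 8.71 g/L arginine. Half stays untitrated, with its cold pH written down, and half goes back to 8 with HCl. I'll put one small cassette in each, at no more than 0.5 mg/mL, for 16 hours plus six in fresh buffer, keeping it brief because alkali can damage protein. Then I'll measure both supernatants at the same pH and choose the bath that gives more protein able to bind ligand.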